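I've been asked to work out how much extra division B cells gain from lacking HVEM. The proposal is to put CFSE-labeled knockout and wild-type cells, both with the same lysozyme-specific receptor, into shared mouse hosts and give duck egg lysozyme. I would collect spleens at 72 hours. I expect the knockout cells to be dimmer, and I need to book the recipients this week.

Ordinarily I'd subtract the wild-type value from the knockout value, but that counts any slowing of the neighbors as knockout gain. Beside this mutant, their reduced division can be most of the difference. Even their frequency of an affinity-improving mutation can rise later on.

So I need matched hosts in which wild-type littermate cells replace the knockouts, alongside the same reference cells. Knockout minus littermate gives my answer. Reference beside knockout minus reference beside littermate gives the neighbors' change. I'll book two equal groups and report both differences with confidence intervals.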